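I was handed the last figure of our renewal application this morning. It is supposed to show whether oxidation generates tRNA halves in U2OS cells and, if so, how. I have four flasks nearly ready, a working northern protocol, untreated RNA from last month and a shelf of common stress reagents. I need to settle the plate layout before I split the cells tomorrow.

My reflex is to use sodium arsenite, but the antioxidant N-acetylcysteine (NAC) does not prevent the cleavage it causes. That doesn't exclude every redox mechanism, yet it leaves me with poor grounds for labelling the figure "oxidation."

What does the treatment have to do? Angiogenin and its relatives must come off their inhibitor, RNH1, to cut. Halves then build up further if oxidation inhibits RTCB, the ligase that probably repairs the nicks. Arsenite gives me just the release. Peroxide gives me just the inhibition, so its nearly empty lane could persuade me that oxidation does nothing. Menadione gives me both, and NAC abolishes its effect.

So I'll harvest RNA after 2 hours in 100 µM menadione. Adding arsenite would gain me nothing. Neighbouring wells will get vehicle, 5 mM NAC, or menadione with NAC. Since NAC can react with menadione itself, I also need a rescue with a non-thiol antioxidant.

I'll probe first for the 5′ halves of tRNA-Gly-GCC and initiator tRNA-Met, and then for precursor tRNA-Tyr fragments, which can reveal stalled RTCB within 15 minutes.

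Showing release takes separate dishes. I'll express angiogenin with a C-terminal His tag for 48 hours, stress the cells, immunoprecipitate the tag from cytoplasmic lysate, and blot for angiogenin and RNH1. I'm looking for less RNH1 per unit of angiogenin recovered. I can't call angiogenin the responsible enzyme without a knockdown or knockout, though.

Will this hold in our hands? Other groups' results are mixed, and the evidence comes from single doses in one line, so I'll pilot it. Precursor fragments without halves would suggest that the RNases are still inhibited, while modest halves without those fragments would suggest active RTCB. Either would send me back to adjust dose and time. To pull the two events apart, I'll compare 500 µM arsenite, 1 mM peroxide and both together, expecting the most halves from the pair.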